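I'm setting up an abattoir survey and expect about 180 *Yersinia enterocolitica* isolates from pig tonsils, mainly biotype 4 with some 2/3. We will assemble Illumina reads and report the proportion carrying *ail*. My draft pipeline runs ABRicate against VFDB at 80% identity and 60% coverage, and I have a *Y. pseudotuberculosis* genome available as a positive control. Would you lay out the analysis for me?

The most important change is to take your *ail* calls from annotation. With one database version, the screen you describe misses the gene across entire collections of biotypes 2/3, 4 and 5. It goes on finding other virulence genes, so you could get a convincing table and a prevalence of zero from pigs full of carriers.

1. Check assembly quality as usual, and annotate every genome with Bakta 1.10.1.

2. Use a script to pull out the features annotated as *ail*, recording the isolate, contig and coordinates. This route recovers carriers that the screen loses. Divide the number of carriers by the number of isolates assessed.

3. If you would like to use the screen alone, gather biotype 4 and biotype 2/3 genomes whose carriage is independently confirmed, for example by PCR, and add a non-carrier. Run them through your pipeline with nothing altered. Your *Y. pseudotuberculosis* genome cannot do this job, because hands-on experience is that the screen sees its *ail* even while missing the one you want.

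4. Read the controls. If all carriers give *ail* and the non-carrier does not, keep the screen for those lineages. If a carrier gives expected genes such as *ystA* but no *ail*, regard the survey's negatives as undetermined and annotate. That result reveals the miss without telling you why it occurs. For anything else, such as a carrier with no hits at all or a positive non-carrier, troubleshoot the run.

5. State how each call was made, including software and database versions, thresholds and control results. Any screen negative you have not validated should read "not detected by the screen; carriage undetermined."

You can still report strong, full-length screen hits directly, since this failure creates no false ones. Put Bakta into the pipeline now, and base the tonsil prevalence on the extracted genes.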